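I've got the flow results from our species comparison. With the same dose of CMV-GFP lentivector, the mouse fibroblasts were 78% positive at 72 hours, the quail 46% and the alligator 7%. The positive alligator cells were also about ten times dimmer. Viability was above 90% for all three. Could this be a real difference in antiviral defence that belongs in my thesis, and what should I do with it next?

It could be real, but these data can't yet separate antiviral defence from weak expression or poor delivery. My first suspicion is that CMV works poorly in the alligator cells, which would explain both the dimness and the low percentage, as faint cells fall below the gate. If they were infected at a cooler temperature than the others, that alone could lower the percentage, possibly because vector enzymes need mammalian temperatures. Cooler culture or slower growth could also delay expression, and entry may be less efficient. Multiple copies in the mouse cells would explain only about a twofold brightness difference under simple Poisson assumptions.

Next, repeat with all three species infected at 37°C for 12 to 20 hours, then returned to their usual temperatures. Include unwarmed and vector-free alligator wells to check that warming helps and is tolerated. Use three doses, read GFP at days three and seven against each species' untransduced control, and measure vector DNA by qPCR at about 24 hours and two weeks. Use nuclease-treated vector and a reverse transcriptase inhibitor control to reveal plasmid carryover, and normalise to a validated single-copy gene for each species.

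Similar late copy numbers with less GFP would indicate an expression problem, so compare CAG or EF1α. Little early DNA suggests a block at entry or reverse transcription, while normal early DNA that disappears points to nuclear import or integration. Either block could reflect incompatible host factors, so claiming defence would require relieving it, for example by knocking down a candidate restriction factor.

If the gap persists at matched infection temperatures in three independent experiments, ideally using different donors, it belongs in your thesis as a species difference in reporter expression after transduction, with restriction as one hypothesis.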